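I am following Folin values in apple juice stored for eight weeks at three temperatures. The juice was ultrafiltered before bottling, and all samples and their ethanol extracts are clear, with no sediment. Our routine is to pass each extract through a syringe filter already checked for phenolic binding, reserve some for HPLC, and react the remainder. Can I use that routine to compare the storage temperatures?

Yes, keep your routine. Filtering ahead of the reaction causes trouble in cloudy extracts, where particles can carry reactive material away before it forms colour. Those extracts should be reacted first and filtered just before reading. Your juice was ultrafiltered and has stayed clear through storage and extraction, so there are no such solids to lose.

Filter, set aside the HPLC portion, and run Folin with equal reaction times. Read at 760 nm against gallic acid standards and a reagent blank, apply your dilution factor, and compare the temperatures.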